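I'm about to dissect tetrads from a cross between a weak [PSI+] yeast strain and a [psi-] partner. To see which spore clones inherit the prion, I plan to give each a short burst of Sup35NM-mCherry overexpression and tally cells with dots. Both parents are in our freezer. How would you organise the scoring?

Change to Sup35NM-GFP before you start. With mCherry, clones that inherit [PSI+] will usually look diffuse, so you would report prion loss that never occurred. The fusion's activity in functional assays offers no protection against this.

Induce your [PSI+] parent and a [psi-][pin-] strain alongside the progeny, and believe negatives only when that parent shows clear foci. Include [psi-][PIN+] cells to reveal newly induced dots, and confirm status in uninduced cultures. Should anyone score a clone as negative with mCherry alone, repeat it with GFP.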